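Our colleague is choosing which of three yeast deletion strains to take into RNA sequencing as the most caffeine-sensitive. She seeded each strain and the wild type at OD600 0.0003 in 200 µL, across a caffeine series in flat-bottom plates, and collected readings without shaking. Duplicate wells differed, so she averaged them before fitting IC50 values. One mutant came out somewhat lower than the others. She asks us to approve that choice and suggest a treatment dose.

The starting OD600 of 0.0003 stands out in a plate that was never shaken. So few settled cells are likely to grow as scattered microcolonies, and absorbance then depends on which ones sit under the beam. Several hundred founders or more may sound statistically comfortable, but their number does not predict this scatter. Light escaping between colonies should also lower the readings by an uncertain amount, which averaging cannot repair. Both the ranking and the dose depend on those readings, so sequencing should wait for a repeat.

The essential change is to grow a continuous lawn. She should bracket a spectrophotometer OD600 of 0.01 with several densities of log-phase cells, using four or more 200 µL wells apiece. The lowest density giving even coverage and matching curves is the one to use. This check matters because 0.01 is not established for every reader.

Next, she should prepare ten twofold caffeine dilutions, with the highest final concentration twice that used on agar, plus untreated controls. Each well receives 100 µL of double-strength caffeine and 100 µL of double-strength cells, mixed by three to six gentle strokes. Readings should be 15–30 minutes apart, still without shaking, which can clump cells.

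After a day, she should inspect all wells that grew, including treated ones. She can correct colonies with more cells, mounds with more volume or fewer reads, and hollow centers with softer, more thorough mixing.

For analysis, she should take every OD when untreated wild type leaves exponential growth, usually at 16–20 hours, and divide by the same strain's untreated value. She should fit this ratio to y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with x as log10 concentration and H as slope. Growth-rate fits would lose the strongly inhibited wells. If the mutants then separate beyond replicate scatter, she can select one and use its curve to guide the dose.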